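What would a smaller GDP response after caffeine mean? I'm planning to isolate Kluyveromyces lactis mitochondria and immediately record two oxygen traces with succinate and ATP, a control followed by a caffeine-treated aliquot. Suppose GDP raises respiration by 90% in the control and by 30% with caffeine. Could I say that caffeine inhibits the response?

Not from that pair. In fresh baker's yeast mitochondria, GDP roughly doubles respiration in the first trace but adds only about a quarter thereafter, without any treatment. Your species might do likewise, so run three identical GDP traces from a new preparation. If all match, pool normally. If the first is larger, report it separately and repeat vehicle traces about 20 minutes apart until two consecutive responses agree. Then alternate caffeine and vehicle, finishing with vehicle, and judge caffeine only against those stable controls.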